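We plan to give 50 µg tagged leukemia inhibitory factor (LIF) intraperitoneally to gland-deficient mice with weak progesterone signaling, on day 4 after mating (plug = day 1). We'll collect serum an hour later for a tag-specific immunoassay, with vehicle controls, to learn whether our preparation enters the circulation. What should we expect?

The animals' own LIF won't confuse the measurement, since it carries no tag.

What catches my eye is a standard dosing day in mice that may run behind schedule. That can make a late responder look like a nonresponder, provided that the readout depends on the lagging process. Attachment does: such uteri can ignore LIF on day 4 yet respond on day 5, so rescue experiments must follow their receptivity, with induced diapause to test whether longer priming improves decidualization.

Your mice may well have that lag, but protein passes from the peritoneum into blood whether or not the uterus is ready. Expect tagged LIF in treated sera and only background in controls. Keep day 4, inject the 50 µg and collect at one hour as planned.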